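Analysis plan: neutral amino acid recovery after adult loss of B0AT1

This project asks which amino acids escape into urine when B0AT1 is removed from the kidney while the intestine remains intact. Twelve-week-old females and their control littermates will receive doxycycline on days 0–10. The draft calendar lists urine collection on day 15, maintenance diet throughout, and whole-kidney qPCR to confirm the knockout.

The target sits in long-lived cortical cells, yet the only knockout check measures RNA. A stable transporter could still be largely present there on day 15.

We will therefore redose on days 28–30 and move collection to days 35–36. From day 28, half of each genotype will receive 40% casein to strain spare transport capacity, and half will receive isocaloric 18% casein. Membrane immunoblots of cortex alone must show approximately 90% loss against controls. These dates derive from a different transporter, so pilot blots will confirm them first.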